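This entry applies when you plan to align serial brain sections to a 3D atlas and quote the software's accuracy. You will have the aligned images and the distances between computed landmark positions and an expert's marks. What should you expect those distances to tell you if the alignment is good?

1. Label these distances as combined target registration error, because they include marking error. In accurately registered, simulated mouse hindbrain, marking error can be several times the software's. Real tissue may behave likewise.
2. Distort atlas slices and save the transforms, because repeat marking cannot uncover consistent bias.
3. Have the expert mark 20 scattered landmarks blind, and register that stack, so both can be scored against truth.
4. Report expert, software and combined errors before claiming accuracy. Treat the software's figure as probably optimistic, since real sections may be harder.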